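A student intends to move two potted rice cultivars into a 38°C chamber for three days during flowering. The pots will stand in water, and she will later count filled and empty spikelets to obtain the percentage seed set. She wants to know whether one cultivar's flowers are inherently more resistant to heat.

Why might one chamber setting mislead her?

Hot air also dries shoots. Hydroponic Zhonghua 11 seedlings dehydrate despite submerged roots and survive prolonged heat better in saturated air, though this is not established for flowering plants.

What should she do first?

She should compare replicate groups at 65% humidity and near saturation, at equal air temperature, recording humidity and leaf temperature.

How does that decide her design?

If seed set differs either way, she tests both cultivars at both humidities and measures leaf water. Otherwise, she uses one controlled, recorded humidity.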